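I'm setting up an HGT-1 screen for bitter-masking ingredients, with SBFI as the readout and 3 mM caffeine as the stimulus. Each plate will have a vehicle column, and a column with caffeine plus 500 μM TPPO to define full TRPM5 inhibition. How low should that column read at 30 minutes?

Your reference assumes that a blocker only takes signal away. If it adds some by another route, the blockade is masked. Fucoidan can do this in macrophages: it blocks a particle receptor but, for unknown reasons, also promotes particle uptake. An addition from TPPO would put your floor too high and distort every ingredient's score.

In fact, expect about twice the caffeine response. At that concentration TPPO alone gives roughly caffeine's rise in HGT-1 cells, by an unproven mechanism, whereas TRPM5 knockdown takes most of the caffeine response away. Nicotine would drag down the baseline, and the TRPM4 blocker 9-phenanthrol overlaps your dye. Define the TRPM5-dependent portion with knockdown and non-targeting cells, each given vehicle and caffeine. Confirm silencing by qPCR, and label that reference as partial inhibition.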